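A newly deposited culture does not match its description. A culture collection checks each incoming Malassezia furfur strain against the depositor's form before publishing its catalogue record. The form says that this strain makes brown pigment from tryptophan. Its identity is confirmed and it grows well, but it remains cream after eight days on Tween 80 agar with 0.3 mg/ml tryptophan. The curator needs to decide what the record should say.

Entering "pigment negative" now could mislabel a good producer. Some strains barely brown on Tween 80 agar at up to 0.5 mg/ml tryptophan, because colour depends on carbon and inorganic sulfur as well as nitrogen.

Replate on peptone-free mDixon with 0, 0.1, 0.25 and 0.5 mg/ml tryptophan at 30 °C, including uninoculated blanks. If it remains pale, try glucose, salts and lipid medium containing sulfate for about ten days. Tryptophan-dependent browning on either supports the depositor. Evidence across strains is sparse, so record the medium and dose with the result.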